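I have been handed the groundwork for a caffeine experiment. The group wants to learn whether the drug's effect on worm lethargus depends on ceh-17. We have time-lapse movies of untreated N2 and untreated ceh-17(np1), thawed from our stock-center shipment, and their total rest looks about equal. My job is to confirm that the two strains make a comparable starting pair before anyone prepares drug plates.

A sleep total reflects every variant an animal carries. This stock has fln-2(ot611) as well as np1, and something in its background hides reduced quiescence. The equal baselines are therefore misleading, and I could not assign a different caffeine response to ceh-17. The genetics has to come first.

1. I will check fln-2 by allele-specific PCR in the stock, our N2 and the males I plan to use. An unchecked male could bring the allele back.

2. I will backcross to verified N2 and confirm that the final line is homozygous for np1 and free of ot611.

3. I will film N2, the stock and the new line with the same food, temperature and chambers, at one frame every two seconds.

4. I will subtract consecutive frames and call a change below 1% of body size quiescent. Paralyzed worms and awake larvae will let me check that threshold, especially as confinement can induce sleep.

5. I will compute quiescent frames over total frames in ten-minute windows. Quiescent runs exceeding six seconds will be sleep bouts, and everything else will be motion bouts. I also need lethargus length, bout durations, transition counts and activity outside lethargus, in case movement is generally poor.

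6. I will plot each sleep bout against the motion bout before it and test whether the slope depends on genotype, grouping bouts by worm in a mixed model. N2 should repay long activity with longer sleep. I expect that response to be impaired in both mutant lines, so I can start on our current movies today.

If totals fall only after crossing, I will infer a modifier, though blaming fln-2 would require adding it back alone. Rescue would help tie the deficit to ceh-17. The caffeine work should use the outcrossed line, with each genotype compared against its own untreated baseline.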